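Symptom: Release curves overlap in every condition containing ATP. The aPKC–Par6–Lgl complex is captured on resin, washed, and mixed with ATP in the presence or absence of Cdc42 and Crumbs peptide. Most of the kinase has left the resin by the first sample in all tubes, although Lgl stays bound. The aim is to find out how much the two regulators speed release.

Most people would first add more regulator, but ATP is already doing the job unaided. The isolated kinase acts as if its pocket were empty, so it bypasses ADP exit, the step that Cdc42 and Crumbs seem to hasten. Put that step back by incubating the resin with 10 µM ADP in 10 mM MgCl2. Then supply regulators, followed at once by 100 µM ATP, and sample for 15 minutes at 16 °C. The empty pocket is deduced from kinetics, so verify that loading makes the ATP-only curve much flatter.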